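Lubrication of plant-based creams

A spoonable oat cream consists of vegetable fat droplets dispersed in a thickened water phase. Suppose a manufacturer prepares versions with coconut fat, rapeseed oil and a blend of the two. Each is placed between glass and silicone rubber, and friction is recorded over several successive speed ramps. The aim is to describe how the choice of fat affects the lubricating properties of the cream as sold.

An emulsion can be changed by the act of measuring it. In a sliding contact, droplets appear to coalesce and leave a fatty coating, which makes the low-speed friction peak lower and narrower on later ramps. Those ramps may agree beautifully while describing a damaged cream. Because the loss varies with composition, it does not cancel when products are compared. The representative Stribeck curve should therefore come from the initial ramp on fresh material.

In practice, each replicate begins with an unused aliquot, a standard handling routine and a fixed rest. Omit running-in with cream present, and record three ramps of increasing speed. Group the data by ramp number, then find the mean friction coefficient at each speed and its standard deviation among aliquots or, where possible, independent batches. Present the first-ramp mean as the result, with the second and third displayed separately.

Before any smoothing or trimming, search the individual first ramps for a local dip, beyond which the cream may already have changed. Then quantify the loss for each aliquot:

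Fractional fall = (μ₁ − μ₃)/μ₁

Here μ₁ and μ₃ are the peak friction coefficients of ramps one and three. No typical value is established. A cream with a small fall, no narrowing and no dip is probably stable under shear.

Compare creams at the first-ramp peak and at predetermined speeds, and see whether their order persists on later ramps. Large differences at low speed may shrink at the 2–200 mm/s proposed for eating.

The supporting evidence comes largely from model cheese spreads and does not establish better prediction of mouthfeel, so two checks are worthwhile. Microscopy before and after sliding tests whether droplets really merge. A stable Newtonian oil on new rubber tests for surface drift, and similar drift calls for conditioning and cleaning the rubber before adding cream. Later ramps remain suitable when only the surfaces change, or when the coating itself is under study.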